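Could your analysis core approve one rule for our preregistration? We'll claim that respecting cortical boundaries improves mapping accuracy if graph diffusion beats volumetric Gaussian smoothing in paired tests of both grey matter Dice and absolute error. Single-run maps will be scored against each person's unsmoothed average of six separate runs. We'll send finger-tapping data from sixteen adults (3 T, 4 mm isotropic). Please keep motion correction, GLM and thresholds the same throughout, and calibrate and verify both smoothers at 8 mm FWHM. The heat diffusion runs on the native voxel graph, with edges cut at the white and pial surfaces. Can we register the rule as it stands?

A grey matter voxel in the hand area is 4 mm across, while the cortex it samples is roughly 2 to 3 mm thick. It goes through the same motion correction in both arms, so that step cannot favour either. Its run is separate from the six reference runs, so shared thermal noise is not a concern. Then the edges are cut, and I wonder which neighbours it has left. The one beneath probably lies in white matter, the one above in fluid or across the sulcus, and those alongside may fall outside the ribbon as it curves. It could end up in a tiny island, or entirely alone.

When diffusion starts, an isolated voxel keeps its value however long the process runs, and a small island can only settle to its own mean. Would a well-connected voxel be smoothed equally by the two methods? FWHM measures spread along the available directions. An 8 mm Gaussian on this grid effectively averages about three voxels per axis, making 27 in a volume but only nine in a sheet one voxel thick. For independent noise, the sheet retains about 1.7 times the standard deviation, even with perfect calibration.

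Next the voxel meets an unsmoothed reference. With a strong tapping response, blur may cost more than noise removal gains, so diffusion could win both scores simply by averaging less. Anatomy might help too, but this rule cannot tell.

I would not register it as it stands. Pass unit-variance white noise through each person's graph, take the reciprocal of the output variance as the effective number of voxels averaged, and add a narrower Gaussian with the same grey matter median. Include an unsmoothed arm to show whether smoothing helps at all. Claim improved accuracy from respecting boundaries only if diffusion beats both added arms on both scores.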